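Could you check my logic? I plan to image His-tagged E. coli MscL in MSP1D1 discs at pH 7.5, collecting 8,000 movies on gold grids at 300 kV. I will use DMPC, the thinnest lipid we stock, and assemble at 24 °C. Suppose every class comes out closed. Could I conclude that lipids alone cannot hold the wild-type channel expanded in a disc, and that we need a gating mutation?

Your argument treats one lipid as the best possible case because of how it ranks in large membranes. Rankings like that may not survive when a boundary fixes the area available to a small number of molecules. Their packing then also depends on how many were trapped during assembly, and failure of the apparent favourite says little about the rest.

Your boundary is MSP1D1, and closed channels are just what DMPC gives inside it. DOPC does the same. Yet long, saturated DSPC, which a thickness table would tell you to skip, gives mostly flattened, expanded channels among the particles that can be classified. Sparse packing may create tension, although that remains a hypothesis. You would be turning to a mutant for something the wild type can do.

So try DSPC, with DMPC as your comparison. Dissolve it in 20 mM cholate and 0.05% DDM, combine protein, scaffold and lipid near 1:1:80, and leave for 40 minutes at room temperature, even though it melts near 55 °C. Follow with adsorbent beads overnight at 4 °C and nickel purification. Screen spin-labelled samples by DEER for a reproducible departure from closed-state distances before making grids. Then budget nearer 20,000 movies, and classify without symmetry first, looking for flatter side views and wider pores.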